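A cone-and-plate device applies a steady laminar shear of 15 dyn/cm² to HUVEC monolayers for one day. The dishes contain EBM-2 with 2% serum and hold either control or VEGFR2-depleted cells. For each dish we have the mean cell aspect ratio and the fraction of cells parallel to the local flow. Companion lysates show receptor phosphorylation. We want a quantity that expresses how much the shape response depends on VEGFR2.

Most people would first calculate D = control − knockdown. But each dish reflects both its cells and its basal medium, m, so knockdown(m) = control(m) − D(m). One medium reveals only its own D. For alignment and elongation, expect D near zero in EBM-2, despite phosphorylation, and positive in M199, even without supplements. Therefore run both at matched serum, shear and donor, and test the interaction I = D(M199) − D(EBM-2). Include Tie-2 knockdown, which should give positive D in both. Evidence is limited, so estimate I on your device.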